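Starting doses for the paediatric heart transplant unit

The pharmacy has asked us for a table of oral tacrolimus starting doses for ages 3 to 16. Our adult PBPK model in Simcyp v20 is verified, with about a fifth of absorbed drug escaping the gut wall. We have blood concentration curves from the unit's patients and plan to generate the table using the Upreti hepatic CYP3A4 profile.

With only a fifth escaping, exposure varies almost inversely with gut activity. Upreti defaults to no intestinal ontogeny, whereas Salem brings a maturing gut. Before calculating doses:

1. Enter intestinal CYP3A4 ontogeny yourself, because too little activity could double predicted AUC and halve your doses.
2. Run both liver profiles with maturing, flat and Upreti gut curves to separate the organs' effects.
3. Choose the pairing with predicted/observed ratios nearest one across ages, including troughs, since these guide dosing.

Upreti in both organs may help, but evidence is thin and mixed, so verify it against the unit's patients.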